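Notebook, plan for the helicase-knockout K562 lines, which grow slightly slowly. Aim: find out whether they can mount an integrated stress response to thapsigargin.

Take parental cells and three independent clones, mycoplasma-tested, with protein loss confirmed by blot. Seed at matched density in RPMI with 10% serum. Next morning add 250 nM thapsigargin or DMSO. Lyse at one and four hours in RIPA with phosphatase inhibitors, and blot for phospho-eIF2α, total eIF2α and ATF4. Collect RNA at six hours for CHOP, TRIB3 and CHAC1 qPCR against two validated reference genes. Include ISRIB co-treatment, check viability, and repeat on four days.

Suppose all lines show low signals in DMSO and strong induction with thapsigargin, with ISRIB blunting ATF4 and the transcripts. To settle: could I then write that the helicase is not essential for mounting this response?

The main way this result could mislead you is if the responding cells still had working helicase. An edited clone can retain a truncated protein that an antibody misses, or contain some unedited cells. However, a minority too small to show on the knockout blot could hardly produce strong induction in a bulk lysate. A hidden functional fragment is harder to exclude absolutely, but it would have to support the response in all three independent clones, and nothing you describe points to one.

Slow growth raises the possibility that the knockouts are already stressed, so that a standing response gets mistaken for an induced one. The low DMSO signals answer that, while matched seeding and the viability check make crowding or cell death unlikely explanations. Thapsigargin also activates the other branches of the unfolded protein response, and ATF6 can contribute to CHOP induction. That would matter if CHOP were your only readout, but you would have eIF2α phosphorylation, ATF4 accumulation and three transcripts, with ISRIB tying the downstream signals to eIF2B inhibition. ISRIB acts after the phosphorylation step, so phospho-eIF2α need not fall.

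The clones could have adapted during expansion, perhaps by relying on a related helicase, and a strong dose could conceal a modest change in sensitivity. Both possibilities would undermine a claim that the helicase plays no part. Neither undermines yours, because cells that lack the protein and still respond show that the response can be mounted without it. Likewise, thapsigargin acts mainly through PERK and leaves the other eIF2α kinases untested, but your question concerns thapsigargin.

I would go ahead as planned. With the results you describe, you could write that the helicase is not essential for mounting the integrated stress response to thapsigargin in K562 cells under these conditions. I am confident in that reading, and the risk of a hidden artefact producing the whole pattern in three clones is low.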